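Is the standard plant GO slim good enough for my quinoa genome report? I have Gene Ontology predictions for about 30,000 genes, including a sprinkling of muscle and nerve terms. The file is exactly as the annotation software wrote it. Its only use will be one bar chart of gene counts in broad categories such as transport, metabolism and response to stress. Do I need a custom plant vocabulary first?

No, the slim will do. Map your file to it with a standard slim mapper and a matching ontology release, count each gene once per category, and draw the chart.

A custom vocabulary earns its keep when you need detailed plant labels for prediction or enrichment. In that setting, people often delete non-plant terms with all their descendants and thereby lose curated plant processes filed under animal-centered parents. The cure there is to assemble allowed terms upward from experimental annotations across green plants and review the conflicts.

You, however, want only broad categories, and you are mapping an unpruned file. No branch gets deleted before counting, so a valid term still contributes to whichever slim categories lie above it. The muscle and nerve predictions will roll up into general categories or remain unassigned. Any extra detail from a custom set would vanish in your bars anyway.

State in the caption that the annotations are predicted and that a gene can appear in several bars, and give the release date.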